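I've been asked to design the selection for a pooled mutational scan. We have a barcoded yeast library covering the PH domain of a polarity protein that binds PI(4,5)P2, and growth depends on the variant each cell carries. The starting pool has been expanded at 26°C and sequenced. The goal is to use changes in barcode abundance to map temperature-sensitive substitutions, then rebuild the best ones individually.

Most people would split the pool between 26°C and 37°C and rank variants by the difference. But a substitution near the lipid pocket can block growth at 35°C and permit it at 37°C, perhaps because the hotter cells supply more PI(4,5)P2. Its barcode could look acceptable in both flasks, however deeply I sequenced, and I'd never rebuild it.

So the initial selection needs replicate cultures at 26, 35, and 37°C, all from the same starting pool, with the liquid temperatures measured. For each variant, I'll divide its counts by wild-type counts, take the log2 change in that ratio from start to finish, and divide by the number of wild-type generations. Variants that keep pace at 26°C and drop out of either warm culture become candidates. I'll keep the two warm scores separate, since averaging could bury a reversal.

Only a few related alleles are known to behave this way, so I can't predict how many I'll see. I'll spot rebuilt strains beside wild type at 26, 30, 35, and 37°C, and assign each its restrictive temperature from its poorest growth.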